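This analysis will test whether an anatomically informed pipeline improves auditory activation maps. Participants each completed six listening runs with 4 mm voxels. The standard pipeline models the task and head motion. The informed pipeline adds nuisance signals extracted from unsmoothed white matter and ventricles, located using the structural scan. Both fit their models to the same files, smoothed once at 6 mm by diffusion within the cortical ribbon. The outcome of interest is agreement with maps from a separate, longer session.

The pipelines will be compared directly at the existing 6 mm setting, using paired scores within participants.

Equal nominal width becomes misleading when one arm smooths within anatomical boundaries and the other smooths through the volume. The bounded arm then averages fewer voxels, particularly on a grid this coarse, and may score better by blurring less. Such a design needs an unsmoothed baseline and a Gaussian matched on noise reduction. Here, both models read the same smoothed files, so every voxel has identical spatial weights in both arms. Unequal averaging cannot explain a difference, and those extra conditions are unnecessary.

The analysis will proceed as follows.

1. Motion exclusions, the analysis mask and the activation threshold will be fixed beforehand and shared by both arms.
2. One reference per participant will be built from the separate session. Because its nuisance model could favor the corresponding arm, scoring will be repeated with a reference built using the other model.
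3. Both models will be fitted to every retained run, with identical task regressors, temporal filtering and autocorrelation handling.
4. Dice will be calculated on thresholded maps. Correlation and absolute error will be calculated on unthresholded effect estimates.
5. Scores will be averaged over runs within each participant. The primary result will be the mean paired difference in Dice, with a 95% confidence interval obtained by resampling participants. The other two scores will be secondary.
6. Between-run reliability will be reported separately, since consistent maps are not necessarily accurate.

If the informed pipeline agrees better with both references, the improvement will be attributed to the added tissue regressors. If the ranking depends on the reference, it will be reported as inconclusive. Conclusions will apply to this acquisition and smoothing setting, and no claim will be made about which smoother is best.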